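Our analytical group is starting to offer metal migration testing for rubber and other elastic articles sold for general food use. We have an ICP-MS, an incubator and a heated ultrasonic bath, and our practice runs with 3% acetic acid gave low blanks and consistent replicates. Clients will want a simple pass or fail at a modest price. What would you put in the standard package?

Include both 3% acetic acid and 50% ethanol for every formulation, and base each element's verdict on whichever gives more. An article can look almost lead-free in acid yet exceed the limit in ethanol, and nickel can behave similarly. Acid still earns its place, since it generally extracts more aluminium and zinc and, from some rubbers, more lead. Save money by omitting water and 10% ethanol, which tend to extract less.

Give each liquid its own replicates, procedural blanks and quantification limits. Soak pieces in polypropylene at 2 mL per cm², edges included, at 40 °C. Allow 24 hours for contact up to a day and ten days otherwise. Add ruthenium to the extracts as internal standard, dilute tenfold in 3.5% nitric acid, sonicate for 90 minutes at 70 °C, top up and measure.

Offer no exemptions by polymer family, because the evidence is too sparse to rank them. If a client buys only the acid test, mark dairy and alcoholic uses as untested on the certificate.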